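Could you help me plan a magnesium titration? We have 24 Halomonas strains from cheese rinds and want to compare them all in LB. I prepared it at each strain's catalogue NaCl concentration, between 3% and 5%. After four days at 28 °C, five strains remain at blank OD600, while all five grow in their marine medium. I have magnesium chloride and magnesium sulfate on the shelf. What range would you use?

I would postpone the titration and change NaCl first. Your catalogue values apply to a different base medium, and Halomonas often wants more salt in LB. As a rough expectation, three in four low-salt failures will grow once NaCl reaches 8%, with nothing else added. The reason is unsettled, though losing the other marine salts does lower total salinity.

Make one litre with 10 g tryptone, 5 g yeast extract and 80 g NaCl, and a fallback litre with 20 g NaCl. Preculture all 24 strains in both at 28 °C, beside marine controls, giving frozen inocula two weeks.

Next, dilute the growers to OD600 0.05 in replicate wells and read to stationary phase, blanking each medium separately. Compare maximum OD600 and the slope of ln(OD600) over at least two hours of exponential growth. Subculture any rescued strain in the medium that rescued it.

Strains failing at all three NaCl levels should stay in marine medium, and those are the ones to titrate. Whether magnesium helps is an open question until adding it restores growth.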